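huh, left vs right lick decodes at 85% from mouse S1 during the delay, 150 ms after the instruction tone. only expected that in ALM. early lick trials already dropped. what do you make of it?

It's plausible, since choice signals are widespread, but my bet is that S1 is reporting small preparatory jaw, tongue or whisker movements. The lick sensor misses these, so dropping early licks leaves them in. I'd check these in order:

- Decode side from face video in the same window, on the trials you kept, separately for each mouse. If that beats shuffled labels and S1 decoding collapses on movement-matched trials, movement is the likely source. Chance decoding only covers what the camera sees.
- Test the decoder on error trials. Following the tone suggests a cue response, quite possible at 150 ms, while following the lick suggests choice or movement.
- Rule out leakage by using unsmoothed spike counts and holding out contiguous blocks of trials.

If it follows choice in still trials and lags ALM, feedback from ALM is a good candidate. Silencing S1 during the delay would test whether the mouse needs it.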